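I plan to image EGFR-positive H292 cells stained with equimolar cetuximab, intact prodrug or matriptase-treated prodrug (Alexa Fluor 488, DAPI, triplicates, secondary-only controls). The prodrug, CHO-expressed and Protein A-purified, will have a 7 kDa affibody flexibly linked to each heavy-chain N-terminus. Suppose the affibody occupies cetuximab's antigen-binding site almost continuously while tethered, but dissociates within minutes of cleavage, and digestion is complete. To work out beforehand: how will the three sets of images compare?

I start with what makes a cell green: antibody has to bind EGFR and survive the washes. The masks sit at the heavy-chain N-termini, so an anti-human secondary should detect all three forms similarly, and differences should reflect binding.

Could EGFR outcompete the tethered mask? The affibody lets go occasionally, but its high local concentration makes it rebind almost at once. If the sites are open roughly 0.1 to 1% of the time, the prodrug behaves like a hundredfold to thousandfold more dilute cetuximab. At a few nanomolar for an hour, that gives little staining. At hundreds of nanomolar, the leak could become obvious while cetuximab has long since saturated, so I'd use the lowest concentration that stains well.

Could the released affibody keep blocking after digestion? It remains in the tube, but at only two copies per antibody, and cleavage drops its effective concentration from perhaps the high micromolar range to nanomolar. With dissociation in minutes, cetuximab's tight, bivalent binding to cellular EGFR should win during a normal incubation.

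I also wonder about premature unmasking, since H292 cells can express matriptase. That would require cleaving an appreciable share of the prodrug during staining. Much of the cellular enzyme is inactive or inhibitor-bound, so a short incubation on cold or fixed cells should do very little.

I expect cetuximab to give bright green cell outlines, and the matriptase-treated prodrug to look nearly the same, perhaps slightly dimmer. The intact prodrug should be much fainter, at or a little above the secondary-only background, with DAPI showing comparable nuclei throughout. At identical acquisition settings, the order should be cetuximab roughly equal to cleaved prodrug, and both far above intact prodrug.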